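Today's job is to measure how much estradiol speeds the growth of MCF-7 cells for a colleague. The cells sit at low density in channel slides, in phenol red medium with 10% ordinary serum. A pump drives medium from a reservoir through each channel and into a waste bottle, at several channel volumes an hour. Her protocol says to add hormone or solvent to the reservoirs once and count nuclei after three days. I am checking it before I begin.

Breast cancer cells in standing medium build up secreted factors that can mask estradiol-stimulated growth. In a dish, I would seed sparsely and swap all the medium at the start and every day, because re-dosing leaves those factors in place.

Here the medium passes over the cells once and goes to waste, so it is already being replaced many times daily. Nothing has days to accumulate. I will follow her protocol, dosing the reservoirs once, matching solvent and flow, and dividing the treated count by the vehicle count.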